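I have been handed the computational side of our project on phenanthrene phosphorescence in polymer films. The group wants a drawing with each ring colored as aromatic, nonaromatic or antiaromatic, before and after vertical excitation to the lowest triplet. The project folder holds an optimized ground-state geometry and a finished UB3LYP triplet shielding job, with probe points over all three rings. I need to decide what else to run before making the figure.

Above all, I need triplet shieldings from CASSCF with the whole valence π system active. Phenanthrene needs fourteen electrons in fourteen orbitals, which Dalton can handle with 6-311G(d) and gauge-including atomic orbitals.

The existing job could give me a wrong color. UB3LYP overstates triplet antiaromaticity in small acenes by some 10–30 ppm relative to CASSCF, even when spin contamination is negligible. Evidence beyond those molecules is thin, so my own calculation will have to show whether this angular one behaves similarly.

I will optimize each state's wavefunction at the stored geometry and verify its symmetry and leading configurations. The index, NICS(1)zz, is minus the perpendicular orbital shielding 1 Å over a ring center. Clearly negative means aromatic, clearly positive means antiaromatic, and a few ppm either way means nonaromatic.

Should the job prove too expensive, I will pair UB3LYP with UHF at identical settings, since UHF tends to miss in the other direction. Matching labels get their color, while modest values of opposite sign get "probably nonaromatic," with both numbers shown.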